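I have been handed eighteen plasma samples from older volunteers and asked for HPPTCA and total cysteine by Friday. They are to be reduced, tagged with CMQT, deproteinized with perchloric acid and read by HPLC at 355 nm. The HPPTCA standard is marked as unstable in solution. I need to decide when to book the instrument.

My instinct is to ice the extracts and inject at once, but I would see hardly any HPPTCA. Leftover CMQT tags it slowly, and only once the acid is in, although cysteine would already look fine. I will acidify samples and calibrators at nine, leave them at room temperature without neutralizing or cleanup, and centrifuge at two. The product then keeps for at least 48 hours, so an afternoon booking works. Since five hours is one laboratory's figure, I will first follow a spare preparation hourly and recheck it next morning.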